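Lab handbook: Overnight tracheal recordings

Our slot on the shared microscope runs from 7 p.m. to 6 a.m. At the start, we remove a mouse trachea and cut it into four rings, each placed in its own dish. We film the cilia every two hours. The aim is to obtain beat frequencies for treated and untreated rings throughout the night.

1. Mix 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. Saline alone lets beating stop, and omitting just the glucose lets it slow.
2. Add no calcium, magnesium or buffer, since twelve hours of beating doesn't require them.
3. Work in this solution from dissection onward at 37.5 °C, because chilling silences cells.
4. Read treated rings against untreated ones at each time point, because frequency gains about a third overnight anyway.
5. Try an untreated night first, as the recipe has had little validation.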